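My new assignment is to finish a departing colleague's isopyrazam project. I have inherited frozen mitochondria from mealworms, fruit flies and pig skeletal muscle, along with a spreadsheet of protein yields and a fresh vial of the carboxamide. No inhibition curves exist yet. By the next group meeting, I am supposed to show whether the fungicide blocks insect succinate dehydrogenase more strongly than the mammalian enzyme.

These membranes still carry their own quinone, and isopyrazam is a quinone-site inhibitor. Adding more, as the standard dye assay does, would mask some inhibition through competition, so I won't add any. I'll follow succinate-dependent cytochrome c reduction at 550 nm, with cyanide and rotenone, across an isopyrazam series. Because IC50 shifts with enzyme activity, I must match starting activities first. Could I be hitting complex III instead? Repeating each curve on glycerol-3-phosphate will test that, since it feeds the same native pool independently. A far higher IC50 clears complex III, while a similar one leaves it under suspicion.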